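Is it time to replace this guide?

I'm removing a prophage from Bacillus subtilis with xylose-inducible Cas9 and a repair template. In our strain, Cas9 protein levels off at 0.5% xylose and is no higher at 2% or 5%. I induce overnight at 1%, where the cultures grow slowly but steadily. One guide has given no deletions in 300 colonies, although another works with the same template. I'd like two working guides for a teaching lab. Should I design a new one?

Blaming weak induction here would send you after Cas9 that your promoter cannot supply. Guides can look falsely inactive when toxicity forces you to hold expression down, and then one generation at several times the growth-arresting dose, followed by inducer-free plating, is worth trying. Your Cas9 level, however, plateaus at 0.5% xylose, and you already use twice that. Go ahead and replace the guide. Zero in 300 puts its deletion frequency below roughly 1% at full induction, which is impractical for a class. Keep the template and your overnight protocol.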